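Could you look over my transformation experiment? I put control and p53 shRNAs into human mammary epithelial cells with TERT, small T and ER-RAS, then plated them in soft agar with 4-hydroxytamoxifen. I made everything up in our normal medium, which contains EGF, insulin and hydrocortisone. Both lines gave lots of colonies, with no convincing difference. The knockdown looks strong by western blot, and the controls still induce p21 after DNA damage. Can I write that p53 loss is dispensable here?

Hold off on that conclusion. With EGF, insulin and hydrocortisone always available, these cells can form colonies even with working p53, leaving little for knockdown to add. The supplements may relieve the stress that would otherwise engage p53. The key change is to leave all three out for the first three days in agar while RAS is active.

1. Grow both lines in complete medium without tamoxifen, then wash them in supplement-free medium to reduce carryover.
2. On day 0, seed in 0.35% agar on a 0.6% base. Put 4-hydroxytamoxifen in the base, cell layer and overlay, and keep the supplements out of all three.
3. Leave the wells unsupplemented through days 1 and 2.
4. On day 3, feed with inducer and all three supplements at their normal concentrations. The cells will see roughly feed concentration × feed volume ÷ total well volume, so match volumes across wells.
5. Give complete medium and fresh inducer every two to three days, and count at around three weeks.
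6. Alongside these wells, run both lines on your original schedule, and include uninduced wells for each condition.
7. In adherent cultures, confirm that RAS activates without supplements and compare the lines' survival after withdrawal.

You are looking for few control colonies and many knockdown colonies. If the controls stay crowded, check for pituitary extract or serum and try a longer gap. If nothing grows, check viability and use a shorter one.

The support for this comes from a single mammary system. Three days is not a proven optimum, and it is unknown which supplement matters, so let your pilot guide you. If the lines separate, describe the finding as p53-dependent colony formation after transient supplement deprivation, because surviving that interval may be part of the advantage.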